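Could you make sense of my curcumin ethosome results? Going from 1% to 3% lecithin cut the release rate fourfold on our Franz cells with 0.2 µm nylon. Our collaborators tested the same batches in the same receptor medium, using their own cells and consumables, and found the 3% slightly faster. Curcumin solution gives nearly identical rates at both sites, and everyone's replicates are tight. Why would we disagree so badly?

My best bet is that you're using different membranes. Your nylon may collect phospholipid, which then holds curcumin back, so more lecithin looks like slower release. Curcumin solution contains no lipid and would miss this. Alternatively, their membrane may pass intact vesicles, flattering the 3%.

Get some of their discs and run both batches on both membranes in your cells. Sonicate the used discs in ethanol for 15 minutes and assay: slower release, a longer lag and more curcumin on your 3% nylon together are grounds to reject it. Check both receptors for vesicles by light scattering against a medium blank.

If the ranking follows the membrane, both labs should use one with low retention and short lags for both batches, and no vesicle passage. If neither qualifies, try 0.2 µm PTFE, provided your medium wets it, or regenerated cellulose dialysis membrane, testing both batches as well as free curcumin. If the ranking doesn't follow the membrane, compare stirring and donor sealing, since ethanol loss changes ethosomes. Hold off ranking the recipes until then.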